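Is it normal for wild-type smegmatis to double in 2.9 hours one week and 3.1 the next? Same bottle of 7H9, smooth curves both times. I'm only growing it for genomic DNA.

Yes, that is normal. M. smegmatis doubles roughly every three hours in 7H9, and your two values differ by only 12 minutes, or about 7%. Small differences in temperature, aeration, starter age or the points you fitted easily account for that, and it will make no difference to your genomic DNA.

Carry on as you are and harvest at an OD600 of about 0.8 to 1.0, when 10 mL is plenty for a routine prep. If you aren't extracting that day, the pellet will keep at -20°C.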